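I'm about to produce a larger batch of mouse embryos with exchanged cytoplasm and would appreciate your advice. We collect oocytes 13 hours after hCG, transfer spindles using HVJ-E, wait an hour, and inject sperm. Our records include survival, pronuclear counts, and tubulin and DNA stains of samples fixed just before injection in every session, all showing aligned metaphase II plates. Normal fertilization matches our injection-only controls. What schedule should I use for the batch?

Keep your present schedule. Waiting causes trouble when transfer activates eggs, which can happen despite HVJ-E, and meiosis restarts without sperm. The remedy then is to inject first and exchange spindles immediately, using low cytochalasin and rapid fusion. Your stains show that the eggs remain arrested at the end of the wait, so that cause is absent.

Transfer, wash, rest for an hour, and inject as planned. Experience with the two orders varies between labs, so keep checking stains and injection-only controls, particularly if you change strain or collection time.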